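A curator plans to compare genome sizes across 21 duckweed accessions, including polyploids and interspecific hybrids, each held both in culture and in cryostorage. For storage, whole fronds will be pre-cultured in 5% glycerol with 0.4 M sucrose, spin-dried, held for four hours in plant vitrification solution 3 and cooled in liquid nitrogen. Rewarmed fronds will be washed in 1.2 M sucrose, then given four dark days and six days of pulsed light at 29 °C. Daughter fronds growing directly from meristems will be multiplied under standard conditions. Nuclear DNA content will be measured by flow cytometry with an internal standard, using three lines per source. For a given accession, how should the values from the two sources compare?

The two sources should give the same genome size, within the few per cent of ordinary flow cytometry error, for polyploids and hybrids as well as diploids.

Could the stress of storage alter ploidy or cause DNA loss? Such changes arise mainly during prolonged growth as callus, or when plants regenerate from single aberrant cells. Here, daughter fronds grow directly from organised meristems by normal clonal budding, with no callus or meiosis. Cells do not divide in liquid nitrogen, and osmotic or cooling injury mostly kills them outright. A detectable shift would require a cell with a large chromosomal change to take over a meristem, which is unlikely in one line and far less likely in all three.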